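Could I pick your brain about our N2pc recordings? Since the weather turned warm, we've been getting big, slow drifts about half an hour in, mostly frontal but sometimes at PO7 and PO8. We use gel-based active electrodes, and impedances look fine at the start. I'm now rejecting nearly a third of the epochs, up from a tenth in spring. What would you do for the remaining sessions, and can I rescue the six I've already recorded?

That sounds very much like sweat, given the weather, the delayed onset and the frontal distribution. Good starting impedances don't rule it out, and your six recordings are probably recoverable.

For the remaining sessions, cool the room to about 19 to 21 °C beforehand, run a fan away from the electrode leads, and ask people to dress lightly. Open the booth for a break every 15 minutes or so, before the drift starts. Gently abrading the scalp at PO7, PO8 and the reference also reduces skin potentials, if your system permits it. Sweat usually produces rolling waves across neighbouring channels. If just one wanders, re-gel and reseat it, and if all move together, check the reference and ground.

For the existing data, high-pass the continuous recording at 0.1 Hz with a zero-phase filter, then cut short epochs, say from 200 ms before the array to 500 ms after, and baseline-correct. Base rejection only on the posterior channels you analyse and the eye channels, using a step detector for blinks and saccades so that drift doesn't trigger it. That alone may recover much of the loss. Avoid an average reference during rejection, since it spreads frontal drift to the back of the head.

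If that isn't enough, try 0.3 Hz, or at most 0.5 Hz, checking the difference wave for shrinkage or artificial opposite-polarity deflections. Stay at 0.1 Hz if you also want the later sustained contralateral negativity. I wouldn't rely on ICA, because sweat has a shifting topography, or interpolate PO7 and PO8, since they carry your effect.

Settle the pipeline before looking at condition differences and apply it to everyone, including the spring participants. Drift should be unrelated to target side, so it mostly adds noise. Anyone left with roughly 150 trials per condition and a quiet baseline is probably usable for a typical N2pc, even after losing a third.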